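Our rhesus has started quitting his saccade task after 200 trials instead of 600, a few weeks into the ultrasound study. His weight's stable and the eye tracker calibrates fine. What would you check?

I'd check motivation first. Measure what the juice line actually delivers, and ask about extra water, fruit or changed husbandry, since stable weight won't reveal those. If a better reward revives him when he quits, that's probably it.

Next is discomfort from the setup. Look for sores or infection under the transducer and around any headpost, and check his chair position. Then consider the sonication itself, which he may hear or feel, or which could affect motivation.

Run a few days each of no hardware, hardware with sham, and real sonication, and see where the trials drop. In existing logs, normal saccades until he stops suggest motivation or discomfort. Changed latency or accuracy, especially to one side, means pausing sonication and calling the vet, as does failure to recover without it.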